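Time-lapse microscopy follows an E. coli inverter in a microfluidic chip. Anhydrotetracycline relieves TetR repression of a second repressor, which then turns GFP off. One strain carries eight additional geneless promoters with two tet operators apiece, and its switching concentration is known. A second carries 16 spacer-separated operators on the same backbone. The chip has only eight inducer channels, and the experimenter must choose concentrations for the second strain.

GFP switches off when free, active TetR drops below a threshold. That pool equals active TetR minus Nθ, where N counts added sites and θ is their occupancy.

Matching N does not match θ, because bare operators capture TetR better than operators within promoters, even geneless promoters. With larger Nθ, less inducer reaches the threshold, and the second repressor leaks more.

Therefore, assign one channel to zero, one to saturation, and six to threefold dilutions starting at the old midpoint. Evidence on the shift's size is thin, so image both strains and compare their fitted midpoints.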